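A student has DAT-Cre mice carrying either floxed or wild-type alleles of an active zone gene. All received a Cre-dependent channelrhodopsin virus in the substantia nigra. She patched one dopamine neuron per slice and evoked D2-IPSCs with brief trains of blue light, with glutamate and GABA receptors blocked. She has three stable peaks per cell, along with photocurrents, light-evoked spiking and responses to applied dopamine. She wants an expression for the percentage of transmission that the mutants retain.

Begin with what generates the current. Approximate the control response as D + N, where D comes from dopamine neurons and N comes from any norepinephrine axons the stimulus recruits. Both act through D2 receptors. A deletion confined to dopamine neurons leaves a fraction f of D and all of N, so the mutant-to-control ratio is

R = (fD + N) / (D + N).

Subtracting f gives the bias:

R − f = (1 − f)N / (D + N).

A stimulating electrode excites both populations, making N positive and R too high. N can then supply around half of the mutant response. In that case, one suppresses it in both genotypes with the α2 agonist UK14,304, verifies reversal with idazoxan, and compares the resistant currents.

Here, however, the stimulus is light, and channelrhodopsin expression depends on DAT-Cre. Norepinephrine axons lack the opsin and are not recruited. Thus N = 0 and R = f. The ordinary ratio is right, and those drugs are unnecessary.

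She can proceed with the data she has:

1. Average the three peaks from each cell.
2. Average the cells from each mouse, and then the mice of each genotype.
3. Calculate percentage remaining = 100 × mutant mean / control mean.
4. Resample mice with replacement within each genotype, recalculate the percentage many times, and take the middle 95% of values as the confidence interval.
5. Compare photocurrents and light-evoked spiking between genotypes, since weaker excitation could mimic a release defect.
6. Compare responses to applied dopamine, divided by cell capacitance, to check that the recorded cells are equally responsive.

The resulting percentage describes light-evoked D2 transmission, which is not necessarily proportional to the amount of dopamine released. Any remaining current also falls short of proving that release can occur without the protein, since some protein may linger after recombination.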